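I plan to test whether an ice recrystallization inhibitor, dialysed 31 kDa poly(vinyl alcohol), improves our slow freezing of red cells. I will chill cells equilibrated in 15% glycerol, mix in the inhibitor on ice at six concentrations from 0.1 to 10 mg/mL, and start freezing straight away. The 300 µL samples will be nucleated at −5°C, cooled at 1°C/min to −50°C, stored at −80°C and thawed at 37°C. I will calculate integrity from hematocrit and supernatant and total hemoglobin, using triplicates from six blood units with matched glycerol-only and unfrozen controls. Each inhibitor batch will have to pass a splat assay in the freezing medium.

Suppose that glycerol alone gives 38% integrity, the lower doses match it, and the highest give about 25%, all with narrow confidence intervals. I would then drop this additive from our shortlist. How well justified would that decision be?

A fall from 38% to 25%, with tight intervals across six units, would be hard to blame on noise, and the baseline leaves plenty of room for improvement. The question is whether I would have denied the polymer a fair chance.

Adding it on ice just before freezing would worry me for a small inhibitor that must enter cells. A 31 kDa polymer should stay outside however long I wait, and the glycerol has already equilibrated. Dialysis makes small toxic contaminants unlikely, while the splat assay establishes activity in this medium. Even 10 mg/mL is only about 0.3 mM, so the polymer adds little osmotic load.

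PVA can also suppress ice nucleation, which might cause deeper supercooling and more damaging freezing, but nucleating every sample at −5°C removes that difference. It may aggregate red cells and change how they pack in the hematocrit tube. Extra trapped fluid would tend to flatter my integrity estimate, though, and the unfrozen controls should expose packing effects or direct lysis.

Binding to ice also changes how crystals grow. At higher concentrations PVA can favour pointed crystals, and it will become concentrated in the same shrinking channels as the cells. That could plausibly explain harm at the top doses despite a good splat result. I could not establish that mechanism from these data, but it would be a real cost of using the additive. A useful window below the harmful doses seems unlikely when six concentrations span a hundredfold range and the lower ones all match glycerol alone.

My small samples thaw quickly at 37°C, so there may be little recrystallization during warming for PVA to prevent. It might do better with slow thawing or temperature excursions. But I am asking whether it improves this protocol, and rescuing a deliberately worse one would not change that answer.

I would be confident in dropping this PVA from the shortlist for our current process. An active preparation would have had a fair test and shown no benefit at low doses and harm at high ones.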